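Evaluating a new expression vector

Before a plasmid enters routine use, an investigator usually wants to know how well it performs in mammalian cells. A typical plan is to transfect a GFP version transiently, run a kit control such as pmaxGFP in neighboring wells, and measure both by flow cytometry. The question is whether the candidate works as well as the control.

The result depends on the reporter as well as the vector. In such assays, the kit GFP yields brighter cells and a higher percent positive than its close relative TurboGFP. Falling short of the control therefore does not establish inferior expression or delivery.

Clone one identical reporter insert into every backbone, and transfect the constructs in parallel with original pmaxGFP and a nonfluorescent plasmid. After 48 hours, gate intact cells and define positives against the nonfluorescent sample. Rank only the constructs that share an insert, using percent positive and the mean intensity of positives.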